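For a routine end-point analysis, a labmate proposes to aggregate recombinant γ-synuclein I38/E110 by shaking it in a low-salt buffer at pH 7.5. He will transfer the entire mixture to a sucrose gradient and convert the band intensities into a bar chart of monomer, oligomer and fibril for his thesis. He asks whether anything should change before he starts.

The plan needs a pelleting step ahead of the gradient. As it stands, the fibril bar will be too tall and oligomers will be missed, because both occupy the 50% sucrose layer. A brief spin in plain buffer tells them apart, leaving about a third of the protein, oligomers included, in solution.

He should hold back some uncentrifuged mixture and spin the remainder at 100,000g for 30 minutes. Comparing the two gives s, the proportion left in the supernatant. He should load that liquid at once on a 10–50% gradient and run it at 113,000g for 4 hours, with monomer and fibril controls. Measuring all fractions gives both the recovery and m, the proportion of recovered protein in the monomer zone.

His bars can then be estimated as s × m for monomer, s × (1 − m) for oligomer, and 1 − s for fibrils plus other large aggregates. The supernatant's 50% layer may include short fibril fragments, so he should view it by negative-stain electron microscopy. Approve the plan with these additions.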